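A psychologist would naturally assume that a nature video leaves people as it found them. Yet watch one alone in dim light and you may begin to feel detached. Use it as the control for a procedure that induces detachment, and your procedure looks weaker than it is.

Now take an antiviral coating tested against bare steel. Over long wet contact, the steel alone removes much of the recoverable virus of certain kinds, as comparison with plastic reveals. The mechanisms are unrelated, but both controls have already travelled some way toward the treatment's result.

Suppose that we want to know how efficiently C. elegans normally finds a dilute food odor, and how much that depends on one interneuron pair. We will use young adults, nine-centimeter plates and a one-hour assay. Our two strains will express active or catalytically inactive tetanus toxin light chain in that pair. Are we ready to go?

Ask yourselves which worms have been left alone. None have. The inactive protein is our video, or our steel, and if it hinders those neurons, we will describe partly impaired worms as normal and understate the total loss.

We have grounds for suspicion from fly larvae, where inactive toxin can weaken attraction to between the non-expressing and silenced levels, perhaps by indirect toxicity. That doesn't establish an effect in worms, so we measure it. Add worms with the same background and transformation marker but neither toxin, and run all three strains together on replicate plates. Keep the inactive strain for estimating what synaptic block adds. But read normal performance from the toxin-free worms, and treat the inactive strain's score as a possible underestimate.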